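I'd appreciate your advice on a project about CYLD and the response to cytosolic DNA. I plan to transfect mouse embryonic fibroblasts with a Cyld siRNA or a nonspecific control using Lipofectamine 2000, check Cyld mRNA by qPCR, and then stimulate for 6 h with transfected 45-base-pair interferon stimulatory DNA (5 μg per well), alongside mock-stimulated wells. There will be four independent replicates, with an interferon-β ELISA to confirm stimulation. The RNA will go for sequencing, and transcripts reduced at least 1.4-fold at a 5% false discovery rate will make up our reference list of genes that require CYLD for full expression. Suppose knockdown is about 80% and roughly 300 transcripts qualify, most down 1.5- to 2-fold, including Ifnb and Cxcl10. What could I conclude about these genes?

I first want to compare what the siRNA is meant to do with what else it can do. An 80% knockdown tells me that plenty of guide strand has been loaded into Argonaute. That same guide can act like a microRNA, recognising 3′ UTRs through a seed of only six or seven bases. A given seven-base sequence occurs about once per 16,000 bases, so roughly 10,000 expressed transcripts with UTRs of around a kilobase offer some 600 matches. If even a fifth respond appreciably, I get over a hundred reduced transcripts, typically by twofold or less, before counting downstream effects.

That is the same order as your 300 transcripts, with the same effect size. The nonspecific control has a different seed, so it cannot cancel this. Four replicates will reproduce off-target repression faithfully, and the false discovery rate will count it as a real difference. The qPCR confirms knockdown and the ELISA confirms stimulation, but neither assigns the changes to CYLD.

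Do Ifnb and Cxcl10 reassure me? Only a little. CYLD could plausibly regulate DNA sensing, but unintended repression of one component of the cGAS, STING, TBK1 and IRF3 pathway could lower both. Within 6 h, reduced interferon feedback could then pull down many other genes, including ones without seed matches. The mock wells help separate basal from induced effects, but contain the same siRNA.

I would conclude only that these transcripts are lower after treatment with this particular siRNA. The list probably mixes CYLD-dependent genes with a substantial off-target fraction, so I would not use it as a reference for CYLD dependence. I would sequence cells given at least two further siRNAs with different seeds and keep concordant changes, ideally confirming them by rescue with siRNA-resistant Cyld or in knockout cells. Checking for seed enrichment is a useful diagnostic, but deleting seed-matched genes would leave the indirect artefacts behind.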